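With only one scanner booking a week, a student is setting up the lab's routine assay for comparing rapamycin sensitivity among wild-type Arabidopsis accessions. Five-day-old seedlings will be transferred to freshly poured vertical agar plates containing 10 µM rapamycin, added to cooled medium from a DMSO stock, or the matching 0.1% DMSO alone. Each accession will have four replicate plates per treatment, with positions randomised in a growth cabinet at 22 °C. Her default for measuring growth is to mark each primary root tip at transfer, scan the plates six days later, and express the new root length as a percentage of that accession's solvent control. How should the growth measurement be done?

The measurement must separate drug response from ordinary differences in vigour. Marking the tip at transfer excludes earlier growth, and each accession's DMSO control accounts for its growth rate and the solvent. Four randomised plates cover position effects, while adding the drug to cooled medium avoids heat damage.

The size of the response is less secure. Rapamycin inhibits TOR through FKBP12, and the Arabidopsis protein supports this poorly. Wild-type roots on agar are therefore expected to respond modestly, even at 10 µM, so there is little signal to spare.

A single six-day length represents that response well only if inhibition stays roughly constant. However, rapamycin degrades in aqueous media, and these plates will spend six days in a lit cabinet at 22 °C. Fresh pouring secures only the starting dose. The seedlings also develop and may compensate for partial TOR inhibition. Early slowing followed by recovery is thus a real risk, although its timing here is unmeasured.

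The possible cost can be estimated. Suppose control roots grow 10 mm in the first two days and 40 mm in the next four. A 30% inhibition confined to the first two days removes 3 mm, so the endpoint reads 94% of control, which could easily be lost in plate variation. Because young roots accelerate, the endpoint gives most weight to the days when the drug may be weakest. It also cannot distinguish a less sensitive accession from one that recovers sooner.

An earlier endpoint would require guessing the right window, and daily scans are unavailable. The plate itself can hold the time course, however, since marks made along the way will all appear in one image.

The student should therefore mark each root tip on the back of the plate at transfer and at the same time every day, handling both treatments alike, then scan once on day six. Each daily increment should be expressed relative to that accession's solvent control for the same interval, with plates as replicates. The first run can then fix a common window of strongest inhibition for routine comparisons.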